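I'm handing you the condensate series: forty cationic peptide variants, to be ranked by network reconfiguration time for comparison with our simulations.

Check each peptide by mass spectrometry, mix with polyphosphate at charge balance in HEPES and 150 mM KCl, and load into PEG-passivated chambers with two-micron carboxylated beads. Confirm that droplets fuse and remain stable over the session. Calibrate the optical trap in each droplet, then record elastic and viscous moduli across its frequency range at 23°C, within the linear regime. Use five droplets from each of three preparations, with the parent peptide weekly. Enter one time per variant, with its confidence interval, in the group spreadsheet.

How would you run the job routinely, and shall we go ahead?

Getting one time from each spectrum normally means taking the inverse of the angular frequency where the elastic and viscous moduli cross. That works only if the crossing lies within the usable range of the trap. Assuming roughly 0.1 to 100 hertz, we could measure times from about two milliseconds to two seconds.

But would a crossing inside that window be the network's time? Its inverse equals the relaxation time for a single Maxwell mode. Here, chains can change conformation quickly while the peptide–polyphosphate network exchanges partners more slowly, so there may well be two modes. If the fast one dissipates enough, it holds the viscous modulus above the elastic one well past the slow relaxation. For illustration, two modes of equal viscosity at 10 and 200 milliseconds give one clean crossing, corresponding to about 11 milliseconds. Sequence changes could shift that balance, so we risk ranking some variants by chain motion and others by network reconfiguration. Neither replicates nor the weekly parent would expose this.

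I would go ahead with the measurements, but fit both moduli together to two Maxwell modes and enter the slower time, using one mode only where it fits adequately. I would bootstrap over preparations and droplets, leaving differences within uncertainty unresolved. Wherever the slow relaxation falls below the measured frequencies or is poorly constrained, I would extend to lower frequencies before ranking that variant.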